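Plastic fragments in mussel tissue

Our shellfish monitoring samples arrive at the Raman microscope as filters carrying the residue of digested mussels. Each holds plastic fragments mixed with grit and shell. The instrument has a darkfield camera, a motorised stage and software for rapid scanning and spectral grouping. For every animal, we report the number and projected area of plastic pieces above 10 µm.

1. Take counts and sizes from a photograph. Rapid clustered maps discard weak spectra, especially at edges, and may understate number about twofold and area about threefold.
2. Clamp the filter to hold focus, and image it in darkfield. Allow over 50 pixels for the smallest target so that its outline is resolved.
3. Blur slightly and threshold at the Gaussian-weighted local mean minus a constant, because global thresholds miss particles. Begin with 49-pixel and 9-pixel windows for large and small pieces.
4. Tune against hand-marked counts, areas and Feret diameters. Examine misses and false hits separately, because they offset each other.
5. Match a 20 s spectrum from solid material near each centre to the library, since grit can resemble plastic. Spot-check other positions.
6. Total the confirmed pieces and their optical areas.

Load less digest if particles touch, because they will merge. Faint or mixed particles may still need careful mapping. Evidence across laboratories is inconsistent, so map one field and divide its mapped area by the confirmed optical area to check our recovery.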